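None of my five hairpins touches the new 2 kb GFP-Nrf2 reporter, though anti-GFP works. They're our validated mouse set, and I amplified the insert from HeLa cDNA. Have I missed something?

It looks like a species mismatch: your hairpins target mouse Nrf2, but HeLa is human, so the reporter carries human NFE2L2. The genes are similar, but even one or two mismatches in a target site can badly weaken knockdown. The working anti-GFP control shows that the transfection and readout are fine.

Align all five target sequences against your actual insert, which takes a few minutes. Check whether each site is present at all, too. A 2 kb insert is mostly coding sequence, so hairpins against the mouse 3′ UTR may have nothing to bind.

If you're planning to work in mouse cells, remake the reporter from mouse cDNA, such as NIH 3T3 or liver, or order synthetic fragments covering the five sites. Use separate inserts of about 400–650 bp, since a 2 kb one can understate knockdown, especially at sites far from GFP. Put each directly after the GFP stop codon, since Nrf2 is rapidly degraded and a fusion can be dim. If you need knockdown in human cells, get hairpins designed against human NFE2L2 and subclone similar fragments from your current insert.

Should any hairpin match perfectly and still fail, sequence the reporter to confirm the insert's identity and orientation, and check that it lies before the polyadenylation signal. Anti-GFP would work even if the insert were backwards or missing. If that all looks right, sequence the hairpin prep and retest it against endogenous Nrf2 by qPCR in the mouse cells where it was validated.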